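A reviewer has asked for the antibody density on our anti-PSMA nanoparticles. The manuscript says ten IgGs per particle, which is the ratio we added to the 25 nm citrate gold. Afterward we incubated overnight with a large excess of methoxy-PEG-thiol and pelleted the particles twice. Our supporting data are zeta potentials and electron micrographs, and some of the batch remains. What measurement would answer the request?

Measure protein recovered from the washed particles, and be ready to revise the manuscript. Neither existing dataset counts antibodies. Your backfill and washes can reduce passively bound IgG to undetectable levels, although it arrived first and never filled the surface. Published experience is mixed, which makes checking your own material essential.

Prepare a sulfur-anchored replacement at the same time, since that should hold about half of what you add. Leave IgG with a 2.5-fold molar amount of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight (HEPES-buffered saline, pH 8.6, 4 °C). Follow with two hours on fresh gold at 4 °C, then your usual PEG treatment and spins.

Take 10¹² particles from each preparation, using an extinction coefficient of 1.1 × 10⁹ M⁻¹ cm⁻¹ at 450 nm. Extract with DTT and SDS (95 °C, 15 minutes), and electrophorese the gold-free supernatants beside unmodified and PEGylated IgG standards. After fluorescent staining, every 0.25 µg represents about one IgG per particle. If no band appears, give the reviewer the upper limit implied by your weakest visible standard.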